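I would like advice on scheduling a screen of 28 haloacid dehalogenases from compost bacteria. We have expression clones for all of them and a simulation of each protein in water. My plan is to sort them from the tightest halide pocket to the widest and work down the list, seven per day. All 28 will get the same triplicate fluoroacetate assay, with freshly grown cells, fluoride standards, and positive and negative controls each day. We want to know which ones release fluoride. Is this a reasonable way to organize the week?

The detail that matters is that all 28 enzymes reach the bench. Your ranking decides only which day each one is tested.

Pocket compactness causes trouble when it decides what gets tested at all. In simulations without substrate, halide-pocket size does not separate defluorinators from nondefluorinators, so dropping the wide-pocket proteins can throw away active enzymes. If you could afford only a fraction of the collection, it would be worth checking whether a classifier trained on complete sequences predicts better than the nearest assayed homolog on withheld sequence clusters.

Here, an active enzyme in last place gets the same three assays as the one in first place. Fresh cells mean that it loses nothing by waiting, and the daily standards and controls let you compare batches. A better ranking could at most bring a hit forward by three days, and the final list of active enzymes would be the same.

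Keep your schedule, test seven a day in pocket order, and call each enzyme from its fluoride measurements.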